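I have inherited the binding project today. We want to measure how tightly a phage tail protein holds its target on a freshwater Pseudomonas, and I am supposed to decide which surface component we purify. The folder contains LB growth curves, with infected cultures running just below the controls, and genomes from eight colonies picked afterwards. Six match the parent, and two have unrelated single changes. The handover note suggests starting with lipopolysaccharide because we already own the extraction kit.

I should find a medium where this phage clears the parent, and repeat the selection there before purifying anything. Those genomes cannot identify a target if the cells survived simply by displaying little receptor in LB. Picking more colonies would probably give me more parent.

There is a reason to suspect this. Exponential PAO1 cells in LB carry roughly a tenth as much of the surface polysaccharide Psl as in acetate minimal medium, where LUZ24-like phages can select mutants lacking it. That link is correlational, and other labs' findings are mixed, so I must test our strain.

I will compare LB with MOPS containing 20 mM acetate, calcium and iron, starting at 10⁵ CFU/mL with and without phage at MOI 1. I want obvious clearing and a low infected-to-control area ratio over 24 hours. Whichever medium delivers that stays in use from preculture through restreaking and validation.

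Once independent mutants point to one component, and complementation brings back both adsorption and plaques, I will know what to extract.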